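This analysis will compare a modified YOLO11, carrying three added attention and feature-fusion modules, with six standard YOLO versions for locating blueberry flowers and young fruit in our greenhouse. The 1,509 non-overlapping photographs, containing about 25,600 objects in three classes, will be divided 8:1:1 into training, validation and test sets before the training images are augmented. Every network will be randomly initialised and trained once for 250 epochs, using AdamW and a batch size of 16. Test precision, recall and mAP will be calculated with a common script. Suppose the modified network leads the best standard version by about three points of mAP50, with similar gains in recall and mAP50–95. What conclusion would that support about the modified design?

Because each network is trained once, we will weigh the lead against ordinary variation between seeds. With roughly 20,000 training objects and 250 epochs, a rough expectation is that mAP50 would shift by half a point to a point between runs. That could reorder closely matched models, but a three-point lead would require an unusually lucky run. The comparator is also the best of six, so it is likely to have benefited from some luck itself. Seed variation therefore makes the exact margin approximate but is unlikely to account for it.

All models share the same split, training schedule and scoring script, and augmenting after splitting keeps altered copies out of the test set. Higher recall would mean fewer missed objects, while higher mAP50–95 would show that the advantage holds under stricter box matching.

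We would conclude that the modified design, taken as a whole, detects blueberry flowers and young fruit in our greenhouse modestly better than the six standard versions under this training protocol.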